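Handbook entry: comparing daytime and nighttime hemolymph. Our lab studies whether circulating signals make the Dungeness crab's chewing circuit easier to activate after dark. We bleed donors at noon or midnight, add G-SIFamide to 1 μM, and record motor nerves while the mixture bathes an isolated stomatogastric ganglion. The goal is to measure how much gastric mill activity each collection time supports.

The peptide is being delivered in hemolymph, and that determines the design. In the related Cancer borealis, one such dose leaves the gastric mill rhythm very hard to evoke again for hours. This is unconfirmed in Dungeness crabs, so take the following precautions.

1. **Allocate each ganglion at random to noon or midnight hemolymph.** A second mixture could look weak simply because it came second, and balancing the order would shrink any real difference.
2. **Record 15 minutes in hemolymph alone, then 15 with peptide.** The first period shows what hemolymph does by itself.
3. **Leave all later doses out of the comparison.** A faster pyloric rhythm or a bursting dorsal gastric neuron can occur in a desensitized circuit.
4. **Mark inferior cardiac bursts lasting at least one second.** Confirm that they accompany pyloric interruptions and gastric activity in this species. Insisting on lateral and dorsal gastric alternation can miss real rhythms.
5. **Calculate one rhythmic fraction per ganglion.** Segments from the same recording are correlated.
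6. **Wash and repeat the strongest treatment before approving any paired protocol.** Only a reproducible gastric response justifies reuse.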